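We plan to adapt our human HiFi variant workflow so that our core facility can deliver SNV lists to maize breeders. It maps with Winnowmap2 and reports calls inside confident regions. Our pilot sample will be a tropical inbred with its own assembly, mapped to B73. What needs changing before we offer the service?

Reads come from the whole inbred, including sequence without a one-to-one B73 counterpart. Some of those land in confident regions, adding false positives (FP) to the true ones (TP). Precision, TP/(TP+FP), therefore falls despite masking, and removing those reads should reverse their damage.

So simulate HiFi reads from the assembly, keep those originating mostly in one-to-one regions, map both sets genome-wide, and compare precision against assembly-derived truth. Start with minimap2, since Winnowmap2's parity in humans gives way to lower plant F1 against minimap2-built truth. If precision recovers, try stricter masks or a closer reference, both unproven, and rebenchmark before launch.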